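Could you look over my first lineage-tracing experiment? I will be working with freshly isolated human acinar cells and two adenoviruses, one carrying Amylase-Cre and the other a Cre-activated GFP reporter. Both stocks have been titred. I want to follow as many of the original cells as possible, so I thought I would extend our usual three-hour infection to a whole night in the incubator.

Keep the whole night, but spend it at 4°C. In the incubator, these cells start becoming duct-like and lose the amylase promoter activity that Cre depends on. Refrigeration holds them differentiated while still allowing transduction.

On isolation day, add both viruses in cold serum-free medium, each at a multiplicity of 100. Next morning, wash and transfer to serum-containing medium at 37°C, where expression begins. About five days later, a quarter or slightly more may be green. This is not widely validated, so run your original plan alongside on the same preparation.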